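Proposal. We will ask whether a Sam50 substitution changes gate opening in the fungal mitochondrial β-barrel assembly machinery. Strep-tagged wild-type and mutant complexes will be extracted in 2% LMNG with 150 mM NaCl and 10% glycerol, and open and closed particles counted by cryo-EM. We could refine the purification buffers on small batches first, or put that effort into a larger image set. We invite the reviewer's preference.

Review. The measurement assumes that a molecule's shape in detergent is its own. Yet extracted membrane proteins can associate in ways a bilayer forbids, and a partner can hold them in one conformation. A count of shapes then partly becomes a count of associations.

This machinery forms upside-down pairs through exposed barrel strands, and the gates in those pairs are open. Counting them would inflate the open fraction, and a substitution that merely encouraged pairing would look like a gating mutant. More images would let you exclude the pairs, but you would be paying to record particles you then throw away.

I favour the small batches. Prepare each genotype with and without 200 mM arginine in the solubilization, wash and elution buffers, all checked at pH 8.0. Then run size exclusion in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN alone. Arginine shifts the complex toward single copies, probably by making incidental protein contacts weaker, though its effect on your mutant needs confirming.

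If the mutant responds poorly, look for additives that delay unfolding or aggregation on heating, and try those at extraction. Heat resistance does not establish oligomeric state, so choose by blue-native PAGE of the concentrated samples. Use one condition for both genotypes, and exclude residual dimers before counting gates.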